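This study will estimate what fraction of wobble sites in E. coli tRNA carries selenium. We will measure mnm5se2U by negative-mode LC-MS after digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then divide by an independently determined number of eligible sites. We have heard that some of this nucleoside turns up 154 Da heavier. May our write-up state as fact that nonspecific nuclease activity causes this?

An occupancy calculated from free nucleoside alone would omit a few percent left as dinucleotide and an unknown share present as the +154 product. We will write that this unidentified product likely forms during digestion. We cannot assert nonspecific nuclease activity, which is only a possibility, as is reaction with a reagent.

We will monitor the selenium-80 ions at m/z 350.026 (free), 504.0 ± 0.2 (+154) and 656.051 (dinucleotide), without applying a fixed correction. Until both additional forms are shown to be negligible or accounted for, occupancy will be reported as a minimum.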